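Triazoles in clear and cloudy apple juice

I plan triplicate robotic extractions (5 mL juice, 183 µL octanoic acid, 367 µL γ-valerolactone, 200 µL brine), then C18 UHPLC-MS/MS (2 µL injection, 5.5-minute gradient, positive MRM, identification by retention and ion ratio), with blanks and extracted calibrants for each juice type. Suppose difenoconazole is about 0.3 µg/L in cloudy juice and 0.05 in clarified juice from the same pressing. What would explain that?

Liquid microextraction is best suited to clear, watery samples, where the analyte is dissolved and the extractant separates cleanly. Cloudy juice adds pectin, protein and lipid-bearing cell fragments, which can retain fungicide and collect at the interface. Your extracted calibrants for each juice should correct most differences in phase recovery and ion suppression. They could miss an aged residue being harder to extract than a fresh spike, but that would make the cloudy juice read low, so it would understate your difference.

Could something extracted from the cloud be mimicking difenoconazole? It would have to supply about five sixths of the signal while matching the retention time, both transitions and their ratio. That is unlikely, especially if the matrix blanks are clean.

The lower reading also needs enough signal. With roughly 25-fold enrichment at best, 0.05 µg/L puts about 2 to 3 pg on the column, which is reasonable for a modern triple quadrupole. Being near the quantification limit could blur the exact ratio, but would hardly create a sixfold gap.

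The likeliest explanation is real removal during clarification. Difenoconazole is hydrophobic, with a log P of about 4.4, so it associates with suspended peel wax and pulp and leaves with them. Fining agents and filters can adsorb some of the dissolved fraction too. Your figures imply roughly 80 to 85% removal, provided 0.05 µg/L is within your validated range, and I would expect more polar triazoles to show smaller differences. If you want to locate the missing residue, extract the sediment or filter cake, where you should find roughly 0.25 µg per litre of juice processed.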